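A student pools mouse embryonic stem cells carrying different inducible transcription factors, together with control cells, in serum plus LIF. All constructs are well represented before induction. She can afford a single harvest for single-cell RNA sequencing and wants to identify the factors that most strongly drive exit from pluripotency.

When should she harvest? She should collect about 24 hours after induction, because strong factors alter the transcriptome within a day despite LIF.

Why not allow three days? Responding cells divide less and die more while their neighbors keep growing. Losing one doubling daily leaves only an eighth of their relative share, so strong hits may become untestable.

How can she check this thinly tested timing? She can induce known strong and weak factors separately, measure markers, counts, and death at 12, 24, 48, and 72 hours, and take the earliest clear response.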